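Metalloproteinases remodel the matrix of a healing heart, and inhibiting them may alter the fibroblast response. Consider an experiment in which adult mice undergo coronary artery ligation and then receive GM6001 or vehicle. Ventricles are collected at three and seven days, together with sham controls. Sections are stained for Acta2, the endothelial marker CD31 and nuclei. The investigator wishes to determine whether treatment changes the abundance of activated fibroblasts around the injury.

The meaning of an Acta2 count depends on the system. In resected adult zebrafish hearts, fibroblasts activate without detectably raising acta2, and the interstitial Acta2+ cells gained under GM6001 lack a col1a2 reporter. The present hearts, however, come from adult mice, whose fibroblasts do induce Acta2 after injury. The conventional myofibroblast count is therefore appropriate, and it proceeds in six steps.

1. Confirm that arterial smooth muscle stains brightly and that a control section without primary antibody shows little background. Keep imaging settings constant across groups.
2. Code the slides to conceal treatment. Choose sections at matched ventricular levels, and define infarct, border and remote zones by the same rules in every heart. Sample fields systematically within each zone. Consistent sampling matters most, because myofibroblasts concentrate in and around the infarct, and uneven field selection can create an apparent drug effect.
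3. Use CD31 and morphology to locate vessels, and exclude the Acta2+ cells in their walls.
4. Count the remaining nucleated, Acta2+, CD31-negative cells. Divide this number by the tissue area examined to obtain myofibroblasts per square millimetre.
5. Average the fields to give one value per zone for each mouse, since the animal is the experimental unit.
6. Compare GM6001 with vehicle at each time point, and report the difference with its confidence interval. Sham hearts supply the baseline and should contain few positive cells outside vessels.

A higher density in treated animals can be reported as greater accumulation of activated fibroblasts, or myofibroblasts, and a lower density as reduced accumulation. A fibroblast reporter line is not required for this routine conclusion. If the investigator also wants to know whether treatment changes the eventual scar, collagen should be measured directly at a later stage, for example with picrosirius red.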